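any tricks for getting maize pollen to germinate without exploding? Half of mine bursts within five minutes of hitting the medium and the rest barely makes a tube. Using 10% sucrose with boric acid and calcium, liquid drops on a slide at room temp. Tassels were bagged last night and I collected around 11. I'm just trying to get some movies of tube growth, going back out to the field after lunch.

My best bet is that the medium is too dilute. This afternoon, compare 10, 15 and 20% sucrose, each with 0.01% boric acid and 0.03% calcium chloride. If bursting falls as sucrose rises, it's osmotic. Use the lowest concentration that keeps grains intact.

Old pollen probably contributes too, since maize pollen lasts only an hour or two in a warm bag. Shedding is often over after lunch, so bring back a few tassels with their stems in water. Tomorrow morning, shake off the old pollen and sow the fresh shed within minutes.

If drops still fail, dust pollen onto medium set with 0.7% agar, which also steadies it for filming. Keep it in a humid dish without a coverslip, and look for tubes within 15 to 30 minutes.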